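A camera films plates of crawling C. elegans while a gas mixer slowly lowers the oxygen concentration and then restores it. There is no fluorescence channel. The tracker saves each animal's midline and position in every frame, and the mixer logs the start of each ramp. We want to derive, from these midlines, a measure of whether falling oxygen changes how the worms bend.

Start with what shapes a midline. A crawling worm passes a wave along its body and adds other bends to steer. Its roughly 24 signed inter-segment angles therefore form a vector θ = wave + steering.

At body position s, an idealized wave is

A sin(ks − φ) = (A cos φ) sin(ks) − (A sin φ) cos(ks).

Every phase is thus a weighted sum of two fixed shapes. Because this wave dominates crawling, principal component analysis recovers such a pair as its leading components, the eigenworms e₁ and e₂. Fit them to pooled wild-type postures containing travel and turns, and hold them fixed across conditions. Projection gives the undulation, and subtraction leaves the turning:

u = (θ·e₁)e₁ + (θ·e₂)e₂

r = θ − u

Their amplitudes are U = Σ|uᵢ| and T = Σ|rᵢ|.

Total bending is Σ|uᵢ + rᵢ|, which generally differs from U + T and needs its own calculation. Both modes feed it, and worms tend to reduce one as they increase the other. **A real change in gait can therefore leave the total almost constant.** Signed means may also miss it because opposite sides cancel, and phase tests may miss it because amplitude can change at any phase.

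It follows that U and T must be averaged separately, beside the total. Use forward frames only, treating pauses and reversals apart. Align to ramp onset, as you would to a calcium peak, with windows suited to the ramp's duration. Check consistency across animals and against shifted onset times.

Finally, test the premises. Four components should explain about 85% or more of the variance, u should show travelling waves whose frequency follows speed, and T should grow with path curvature. Inspect high-T frames, since subtraction also leaves tracking errors behind. Swimming or severely abnormal gaits need fresh validation.

Opposite changes count as one finding, because the modes are already inversely related. Nothing in this derivation guarantees a response, and both may stay flat.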